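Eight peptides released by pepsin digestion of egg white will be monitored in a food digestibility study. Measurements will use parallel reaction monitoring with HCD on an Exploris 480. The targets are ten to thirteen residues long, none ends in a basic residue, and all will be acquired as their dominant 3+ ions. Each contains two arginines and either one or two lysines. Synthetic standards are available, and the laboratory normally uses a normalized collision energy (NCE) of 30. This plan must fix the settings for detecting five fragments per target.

The working energy will be the laboratory's usual NCE of 30. A much lower starting value is warranted when a precursor carries more charges than it has Arg, Lys and His residues, with the N-terminal amine excluded. In that situation a spare proton probably eases backbone cleavage, and a short 3+ ion can peak in the mid-teens even when judged on its fifth strongest fragment.

Our targets have at least three basic residues for their three charges, so that condition is absent. Neither triple charge nor a non-basic C-terminus is sufficient reason to leave the normal range of 26 to 30.

Since counting cannot establish an exact optimum, the standards will undergo ordinary verification.

1. Standards will be combined so that each precursor has its own isolation window, and then infused.
2. Every target will be fragmented at NCE 4 through 42 at two-unit intervals, with five scans per value in a randomized sequence.
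3. Analysis will be restricted to fragments spanning three residues or more. Precursor-derived signals will be excluded.
4. Replicates will be averaged and fragments ranked within each energy. The optimum will be the setting with the largest absolute fifth-ranked intensity, provided that the signal decreases above and below it. Precursor depletion will not be required.
5. Gain will be calculated as fifth-ranked intensity at the optimum divided by fifth-ranked intensity at 30. A target will receive its own setting if the gain reaches 1.5 and a one-sided Welch's test gives p below 0.05. All others will remain at 30.
6. An LC-MS run under final conditions will confirm the dominant charge states and provide reference spectra at the adopted energies.

If another charge state is added later, it will be compared with the residue count and verified separately. Moving the assay to another instrument will also require fresh measurements.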